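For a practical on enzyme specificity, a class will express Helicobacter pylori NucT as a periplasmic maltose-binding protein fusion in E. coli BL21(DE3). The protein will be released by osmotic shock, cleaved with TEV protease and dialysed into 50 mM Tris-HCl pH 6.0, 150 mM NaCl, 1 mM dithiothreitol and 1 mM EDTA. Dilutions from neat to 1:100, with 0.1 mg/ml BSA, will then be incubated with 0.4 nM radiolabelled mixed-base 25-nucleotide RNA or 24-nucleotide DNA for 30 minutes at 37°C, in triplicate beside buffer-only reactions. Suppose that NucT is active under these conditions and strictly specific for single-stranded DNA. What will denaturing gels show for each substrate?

Let's follow what actually reaches the tube. Osmotic shock releases the whole soluble periplasm, TEV cuts the fusion, and dialysis removes only small molecules. Nothing separates NucT from host proteins, and those include RNase I, an efficient, broadly nonspecific ribonuclease present in BL21(DE3).

Would our buffer stop it? EDTA suppresses magnesium-dependent host DNases such as endonuclease I, but RNase I needs no metal, and it tolerates this salt and 1 mM DTT. Tris buffers poorly at pH 6, but neither that pH nor modest drift will abolish its activity. With only 0.4 nM RNA and 30 minutes, traces are enough, and we have a crude extract of its home compartment. Buffer-only reactions contain no extract, so they cannot expose this.

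BSA or TEV could also bring in RNase. With nuclease-free stocks, that should be small beside the host contribution, and matching additions to the blanks will check it.

So we should expect both substrates to be degraded, even though NucT is strictly DNA-specific. The DNA, assuming it is single-stranded, will give shorter products that diminish with dilution. The RNA will lose its full-length band to short fragments, quite possibly even at 1:100, while the blanks stay intact. The class would wrongly conclude that NucT cuts both. To show its true specificity, we should bind and thoroughly wash the fusion on amylose resin before cleavage, ideally use an RNase I-deficient host, and run an identically prepared catalytically inactive mutant or MBP-only control.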